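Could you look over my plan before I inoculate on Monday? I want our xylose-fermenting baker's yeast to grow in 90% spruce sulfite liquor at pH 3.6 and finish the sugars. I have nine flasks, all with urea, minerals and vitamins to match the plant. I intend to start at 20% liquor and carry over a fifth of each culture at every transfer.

Change the feed and the carryover. Give about six flasks 10 g/L yeast extract, and dilute to OD600 0.1 or lower each time, since crowded cells survive without adapting. On plant nutrients alone, yeast can become tolerant yet stop growing before xylose, its last substrate. Extract helps cultures grow dense and reach that phase, and some descendants then manage it on minerals. Others will not, so finish by testing isolates in concentrated plant medium, choosing for low leftover xylose and high biomass. Evidence is limited, so assay your mineral flasks too. If they exhaust xylose, enrichment may be needless.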